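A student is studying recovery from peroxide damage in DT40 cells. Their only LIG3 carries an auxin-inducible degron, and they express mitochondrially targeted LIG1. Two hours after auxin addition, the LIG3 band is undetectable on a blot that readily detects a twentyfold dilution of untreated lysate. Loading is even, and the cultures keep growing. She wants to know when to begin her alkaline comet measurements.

She can begin at two hours, on the evidence of the blot. To see why, write the background-corrected signal as B = k(A + I) + X. Here A is active LIG3, I is inactive LIG3, X is cross-reacting signal, and k is the detection response.

No term is negative, so A cannot exceed B/k. A band thus places a ceiling on the amount of active enzyme that the antibody recognizes.

A high ceiling says little. That is the difficulty after conditional LIG3 gene deletion in DT40, where the band can linger although extract ligation collapses by days 2 to 3. Waiting for it to vanish runs into apoptosis around day 4. Such experiments are timed by whole-cell extract plasmid joining, which mainly reports LIG3 even though LIG1 and LIG4 support cellular repair. Reports of that mismatch are mixed across labs, so anyone using deletion should check it locally.

Here the band has already gone while the cells are healthy. Since a twentyfold dilution is visible, the ceiling is below about 1/20, or 5%, of the starting protein. There is no lingering signal for an activity time course to explain, and the ordinary procedure follows.

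1. Treat matched cultures with auxin or vehicle for two hours. Include cells with untagged LIG3 to control for auxin itself.
2. Blot an aliquot beside the untreated dilution series to confirm depletion in each replicate.
3. Give equal peroxide exposures, wash, and allow recovery with auxin or vehicle still present.
4. Collect undamaged, immediately damaged, and recovering samples for comets. Check viability and continued depletion at the final time.
5. Using percent tail DNA, T, calculate the damage remaining as (T at recovery − T undamaged)/(T immediately after damage − T undamaged), and compare the curves across independent cultures.

She should describe the cells as depleted, since traces below detection could still contribute to repair.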